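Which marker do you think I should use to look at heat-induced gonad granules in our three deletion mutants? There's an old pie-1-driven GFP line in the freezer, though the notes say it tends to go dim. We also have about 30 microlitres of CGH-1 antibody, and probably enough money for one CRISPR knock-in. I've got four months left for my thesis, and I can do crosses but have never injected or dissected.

I'd order an existing endogenously tagged GTBP-1::GFP strain from the Caenorhabditis Genetics Center and cross it into your mutants. It forms clear granules after heat shock and can be imaged in intact worms, so you needn't inject or dissect. A new knock-in could take half your remaining time, and silencing of the pie-1 line could masquerade as a phenotype. The usual remedy for dimming, growth at 24 to 25°C, can suppress large heat-induced granules in the gonad core.

1. Order now, checking linkage first: gtbp-1 is on chromosome IV. If a deletion is nearby or removes gtbp-1 itself, use tagged TIAR-1, on II.
2. Pilot the heat shock on arrival. Grow worms at 20°C from hatching, float sealed plates of day-one adults at 32°C for three hours, and image immediately alongside unheated controls. Avoid azide, which can itself induce granules.
3. Run all three crosses together, following the deletions by PCR and keeping wild-type siblings as controls. Allow three to four weeks.
4. Score about 20 worms per genotype and condition, blind, on three separate days. Record the gonad core and oocytes separately.

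That should leave about a month for writing. Save the antibody for confirming your best result with help from someone who dissects, bearing in mind that CGH-1 also marks granules in unstressed gonads. If shipping is slow, ask a nearby worm lab for either reporter.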